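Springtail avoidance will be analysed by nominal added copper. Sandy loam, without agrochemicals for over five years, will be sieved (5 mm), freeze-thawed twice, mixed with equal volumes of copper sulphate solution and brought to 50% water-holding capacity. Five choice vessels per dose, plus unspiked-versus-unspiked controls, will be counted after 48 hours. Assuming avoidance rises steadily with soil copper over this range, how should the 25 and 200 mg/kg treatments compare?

The 200 mg/kg treatment should show stronger avoidance than the 25 mg/kg treatment, with a smaller share of springtails in the spiked half. The difference need not be eightfold, and the response at 25 mg/kg may be too small to distinguish from the controls with five vessels.

Nominal doses leave out the copper already in the soil, which can persist far longer than five years without agrochemicals. However, the same soil supplies both halves of every vessel, so that background is shared. The higher treatment still contains 175 mg/kg more copper than the lower one, and their order cannot be reversed. Equal solution volumes and a common moisture target also keep wetness from favouring either dose.

Net avoidance will be calculated for each vessel as the number in unspiked soil minus the number in spiked soil, divided by the total recovered and multiplied by 100. Controls should average near zero. Treatment means will be compared with confidence intervals, using vessels as replicates, and effect concentrations will be reported as added copper.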